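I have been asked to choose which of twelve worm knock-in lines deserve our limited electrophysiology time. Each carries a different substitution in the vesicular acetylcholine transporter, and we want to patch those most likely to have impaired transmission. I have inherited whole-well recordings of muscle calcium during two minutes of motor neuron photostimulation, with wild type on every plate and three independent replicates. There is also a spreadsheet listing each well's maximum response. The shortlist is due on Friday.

Sorting that spreadsheet could make me discard the worst alleles. Worms that barely load their vesicles can still reach ordinary peaks, probably because their muscle compensates by becoming more excitable. Prolonged drive should expose them, presumably as usable vesicles run out. So I need the full traces. After removing baseline and blue-light offset, I will calculate N(t) = ΔF(t)/ΔF(peak) and average a late window, provisionally 90–120 seconds. Lines consistently below wild type go on my shortlist. This score is unvalidated, so I will first check that it separates a known loading mutant from wild type.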